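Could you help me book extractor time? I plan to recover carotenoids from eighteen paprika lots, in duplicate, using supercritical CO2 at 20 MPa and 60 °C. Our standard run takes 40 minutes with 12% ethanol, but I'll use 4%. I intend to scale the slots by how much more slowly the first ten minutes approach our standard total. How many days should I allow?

Your timetable rests on a total borrowed from another condition. Any error in a borrowed constant gets transferred to the quantity calculated from it. Physiologists meet this when they calibrate a voltage dye with overstated sodium and chloride permeabilities: the fit looks fine, but the dye's sensitivity comes out too high.

For you, an overstated total would make unavailable pigment look merely delayed. You could book thirty-six long runs and fall short in every one.

Less modifier can reduce the level at which extraction stops, though in other cases the weaker run nearly catches up. Experience differs between labs, so test your paprika before counting days. Book a pilot at both ethanol levels, collecting fractions every ten minutes for at least 80 minutes. Fit a plateau and rate to each cumulative curve separately. If the 4% curve keeps climbing, size the slots from its late fractions. If it flattens well below the other, restore the ethanol and book shorter slots.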